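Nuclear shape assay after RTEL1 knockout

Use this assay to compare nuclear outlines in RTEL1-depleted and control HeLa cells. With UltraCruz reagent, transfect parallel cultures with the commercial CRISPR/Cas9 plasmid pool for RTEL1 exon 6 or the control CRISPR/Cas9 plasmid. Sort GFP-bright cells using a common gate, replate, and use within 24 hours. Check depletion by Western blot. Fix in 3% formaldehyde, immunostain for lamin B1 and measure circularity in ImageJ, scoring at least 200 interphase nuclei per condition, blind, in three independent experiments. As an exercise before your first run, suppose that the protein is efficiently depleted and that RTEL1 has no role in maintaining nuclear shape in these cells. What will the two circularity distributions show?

Circularity is 4π times area divided by perimeter squared, measured here from the lamin B1 outline. It falls with elongation, lobes, blebs or a ragged segmentation edge, whatever their cause. If RTEL1 has no role in nuclear shape, a difference requires some other feature of the procedure to affect the two cultures unequally.

Transfection, Cas9 and GFP expression, sorting and recent replating can all stress cells or leave them incompletely spread. Both cultures receive these treatments, however, and the common gate approximately matches plasmid load. Their effects should broaden or shift both distributions together, on top of the irregularity already present in HeLa nuclei.

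DNA cutting is less well matched, because a non-targeting control makes no intended breaks, whereas the RTEL1 pool cuts its target and possibly some unintended sites. Misrepaired breaks can produce chromosome bridges, micronuclei and misshapen daughter nuclei. To move the distribution appreciably, though, this would have to deform a sizeable fraction of the main nuclei. Most Cas9 breaks are repaired as small insertions or deletions, off-target cutting is usually much less efficient than on-target cutting, and a detached micronucleus does not alter the main nuclear outline. A few extra abnormal cells are plausible, but a population-wide change is unlikely in this short experiment. A guide cutting an irrelevant locus would be a useful follow-up if a difference appeared.

The two distributions should therefore largely overlap, with similar medians and similar proportions of irregular nuclei. Each should peak at fairly high circularity, roughly 0.8–0.9 depending on segmentation, with a tail towards lower values from elongated or lobed nuclei. Small differences will occur between runs, but no substantial, reproducible shift is expected, even though the Western blot shows efficient depletion.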